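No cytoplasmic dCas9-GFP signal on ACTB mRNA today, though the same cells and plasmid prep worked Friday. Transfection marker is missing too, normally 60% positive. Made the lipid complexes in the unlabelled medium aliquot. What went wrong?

Your best bet is the unlabelled medium. With the marker missing too, this looks like failed transfection, and that aliquot may have contained serum or been something else that hinders complex formation. Discard it and repeat with fresh Opti-MEM.

I'd consider the causes in this order:

1. The complexes formed poorly. Dilute DNA and lipid separately in serum-free medium, combine at Friday's ratio, and wait the recommended time, usually 10 to 20 minutes.
2. A component was missed or the lipid has deteriorated. Tick off each addition, including P3000 if you use Lipofectamine 3000, and replace lipid that was frozen or left out.
3. The cells were too dense or stressed. Replate for 70 to 80% confluence at transfection.

Before discarding today's dish, check Friday's acquisition settings against a known fluorescent sample, and give it the same expression time as before.

To tell the causes apart, transfect three wells with the marker plasmid, using the suspect aliquot, fresh Opti-MEM, and fresh Opti-MEM with another tube of lipid. Run your full ACTB mix in fresh medium alongside so you don't lose a day. If only the suspect aliquot fails, you have your answer, whereas rescue only by new lipid implicates the old tube. If everything fails, check the DNA on a gel and thaw fresh cells. Leave the guide alone until the marker is back near 60%.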